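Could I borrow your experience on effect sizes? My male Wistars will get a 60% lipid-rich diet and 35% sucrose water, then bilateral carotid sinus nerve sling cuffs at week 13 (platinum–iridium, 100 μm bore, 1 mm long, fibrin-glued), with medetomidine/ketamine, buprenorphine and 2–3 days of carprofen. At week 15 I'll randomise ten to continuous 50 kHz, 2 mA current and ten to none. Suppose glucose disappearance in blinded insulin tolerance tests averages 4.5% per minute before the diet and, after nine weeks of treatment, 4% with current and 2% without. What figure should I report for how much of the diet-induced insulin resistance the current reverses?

I picture the rat at week 13. Medetomidine suppresses its insulin release for hours, its neck hurts, and it eats less for several days. Could that distort the result? The drugs and acute stress should have largely gone by randomisation, and the final test comes eleven weeks after an operation that both groups shared.

Its tiny nerves could suffer longer, since a cuff that crushed them would mimic denervation without any current. But then I would expect the unstimulated rats to recover too. At 2% per minute they remain markedly resistant, and current doubles their rate, which is hard to reconcile with widespread nerve destruction at implantation. Comparing tests before surgery and at week 15 would reveal any smaller effect.

By the last test, the rat is also about 24 weeks older than at baseline, so some of its lost sensitivity might reflect age. If a chow-fed contemporary managed 4.2% per minute, reversal would be about 91%, and at 4% it would be complete. Ageing would therefore make my estimate conservative while leaving the finding of substantial recovery intact. Isolating the strictly dietary share would take age-matched chow controls.

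I would report about 80%, calculated as (4 − 2)/(4.5 − 2), and describe it as the share of the deficit relative to pre-diet insulin sensitivity that the current restored, compared with cuffed controls. I would give the three rates alongside it, with a confidence interval from the individual animals.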